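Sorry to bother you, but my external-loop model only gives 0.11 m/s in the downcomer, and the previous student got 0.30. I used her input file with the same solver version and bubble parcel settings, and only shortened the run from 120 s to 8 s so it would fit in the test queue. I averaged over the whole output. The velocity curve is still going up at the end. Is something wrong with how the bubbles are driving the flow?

Nothing here suggests a problem with the bubble forcing. Your run has almost certainly stopped while the loop is still accelerating. Starting from rest, the bubbles need several seconds to fill the riser, and the resulting density difference then has to get all the liquid moving, which commonly takes tens of seconds. Averaging the whole output lowers the figure further because it includes the nearly stationary start.

Restore the 120 s duration and submit it to the normal queue. Allow at least 15 times the wall time of your test, plus perhaps 50%, because the run can slow as the bubble count grows. If you can only use the test queue, chain short jobs using checkpoint restarts.

When it finishes, plot downcomer velocity against time and average only after the curve levels off. The last 60 s is a reasonable window if it is flat by then, and its two halves should agree within a few percent. Use the same location and velocity definition as she did, since a centreline probe usually reads higher than a cross-section average.

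If her time history survives, you can check this today by overlaying your curve on her first 8 s. They should be close, apart from small fluctuations. Only if your full run levels off well below 0.30 m/s would I look further, first at whether that input file is the one behind her reported result, and then at whether your riser gas holdup matches hers.

Save a checkpoint once the flow is steady, so that later tests can start from developed circulation.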